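When does a negative result just mean "not yet"? I've been reading about Campylobacter fetus from cattle, which is typed by whether it makes enough hydrogen sulfide to darken a paper strip. Sluggish producers look like non-producers on day three, and most are revealed by day five.

Then there are morpholinos, synthetic molecules that make cells omit part of an RNA. They peak within days in flat cultures but can keep gaining for weeks in mature lab-grown retina, possibly through slow penetration and persistence. In both, the verdict is due before the slow case can deliver.

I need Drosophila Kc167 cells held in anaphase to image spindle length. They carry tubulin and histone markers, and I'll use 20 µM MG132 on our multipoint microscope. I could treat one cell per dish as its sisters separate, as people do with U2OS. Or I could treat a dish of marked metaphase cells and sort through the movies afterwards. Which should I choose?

The first option allows an unfamiliar cell only as long as a fast one needs, so lateness would read as insensitivity. Mitotic exit would be my day-three strip. I have grounds for suspicion, since fly S2 cells need MG132 about 30–60 minutes before onset, probably because of slow uptake. If Kc167 is similar, I'd see normal exits and drop a usable drug. I couldn't just read again later, either, because the cell would have divided.

I'll take the second option as a pilot, since the lead time must fit each cell type. I'll mark many metaphases, add 20 µM, image every five minutes for two hours, and plot each outcome against onset time minus addition time. Any usable window should lie between the normal exits and the point where cells stop entering anaphase. If it's near zero, I can dose at onset. Otherwise I'll keep dosing cohorts and selecting within it.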